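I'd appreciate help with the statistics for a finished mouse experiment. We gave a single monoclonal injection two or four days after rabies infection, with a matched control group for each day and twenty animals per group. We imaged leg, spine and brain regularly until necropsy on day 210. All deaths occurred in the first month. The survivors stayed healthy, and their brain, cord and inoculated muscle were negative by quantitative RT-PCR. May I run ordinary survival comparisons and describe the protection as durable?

Yes, you may. Survival counts mislead when they are taken soon after controls die, because one antibody dose may only defer disease, even in normal mice with clear scans. Virus can come back two to three weeks after treatment, and deaths can occur past two months. How often this happens differs by lab, so it has to be checked in each system. Your observation to day 210 made that check, and the negative PCR results support it.

Go ahead with the standard analysis.

1. Plot Kaplan–Meier curves through day 210, counting humane euthanasia as an event.

2. Compare each treated group with its control by a log-rank test.

3. Give final survival proportions with exact confidence intervals, using a two-sided Fisher test to compare them.

4. Keep the two treatment days separate. Earlier dosing usually does better, though perhaps not always, so report what your data show and its uncertainty.

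5. State the PCR detection limit.

You can describe this as durable protection, with no viral RNA detected in the sampled tissues.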